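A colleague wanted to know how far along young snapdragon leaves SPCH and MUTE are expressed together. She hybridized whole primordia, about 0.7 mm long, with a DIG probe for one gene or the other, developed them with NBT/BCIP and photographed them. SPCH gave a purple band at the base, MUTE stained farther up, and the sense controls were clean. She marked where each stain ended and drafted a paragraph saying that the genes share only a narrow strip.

The basal signal is credible, but the narrow strip is not yet established. NBT/BCIP can miss isolated SPCH cells above the strong band, which would shorten the domain and shrink its overlap with MUTE. Clean sense controls say nothing about missed cells.

She should remap both genes with tyramide-amplified fluorescence, keeping her DIG probes and separate samples. After the stringency washes, she should quench with hydrogen peroxide, block, and apply mouse anti-DIG followed by peroxidase-conjugated goat anti-mouse, washing after each. Alexa Fluor 488 tyramide then develops the signal, under conditions that leave sense controls blank. After two days in ClearSee with 1% Calcofluor White, she can collect confocal stacks right to the tip.

Each epidermal cell containing clustered dots gets a position, calculated as its distance from the base divided by primordium length. The range shared by the two genes is the overlap.

Her original boundary may survive, since evidence for missed domains is limited to one gene in one species. Examining the upper leaf by fluorescence is how she can find out.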